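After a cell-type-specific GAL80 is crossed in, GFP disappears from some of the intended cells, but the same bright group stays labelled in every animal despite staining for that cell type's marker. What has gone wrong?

Most likely, that group makes too little GAL80 for the GAL4 it contains. GAL80 works by binding GAL4, so strongly driven cells can escape despite expressing the marker, especially with one GAL80 copy. Their brightness fits this but does not prove it. Alternatively, the GAL80 line may be silent there, since promoter fragments often miss some cells that express the endogenous marker.

Compare GFP in cell bodies and projections with and without GAL80 at identical, unsaturated settings, then try two GAL80 copies. Progressive dimming indicates insufficient dose, so keep the extra copy if it clears the group. No change suggests a coverage gap or a large GAL4 excess. For remaining cells, try a GAL80 specific to that group, a GAL80 knock-in at the marker's locus or a suitable LexA driving LexAop-GAL80. Image each new combination, because escape depends on the pairing.

If GAL80 comes on late, the GFP could simply be left over, in which case it should fade in older animals. Until the group goes dark, assume that effectors are active there too.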